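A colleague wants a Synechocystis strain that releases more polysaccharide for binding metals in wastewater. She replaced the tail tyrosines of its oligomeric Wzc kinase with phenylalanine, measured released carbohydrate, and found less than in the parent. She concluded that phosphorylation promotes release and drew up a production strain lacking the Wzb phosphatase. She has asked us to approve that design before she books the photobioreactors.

The design should wait, because it could lower her yield. An unphosphorylated tail can hold a neighboring subunit through a tyrosine hydroxyl, and either phenylalanine or phosphate can disrupt that contact. Her mutant may therefore be imitating phosphorylation, in which case removing Wzb pushes production the wrong way.

She should first establish the direction with the native tail. That takes a Walker A lysine-to-alanine kinase mutant, the phosphatase deletion and a strain carrying both, all assayed quantitatively beside the parent. The kinase protein must remain, since export may depend on it. Blots should check its abundance and show that the phosphotyrosine seen in the phosphatase deletion disappears in the double mutant. The double mutant's yield should match the inactive kinase's if Wzb acts by reversing this kinase.

If inactivation lowers release and phosphatase loss raises it, her design stands. If the reverse happens, the inactive kinase is her production candidate. If both lower release, neither deserves reactor time. Evidence for misleading tail mutants is limited, so her own strains must decide.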